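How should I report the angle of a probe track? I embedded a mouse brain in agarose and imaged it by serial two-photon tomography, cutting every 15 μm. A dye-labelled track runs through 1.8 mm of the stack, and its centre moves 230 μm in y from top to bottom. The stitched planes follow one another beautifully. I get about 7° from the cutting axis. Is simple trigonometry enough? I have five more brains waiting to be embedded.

**Best answer:** That angle needs an independent reference. Neighbouring planes can agree closely while the stack drifts by up to a few hundred microns, mainly along one axis. Under 2 μm per cut would explain your entire displacement. Stage coordinates can miss this, and registering on tissue confuses it with real slope.

Embed the remaining brains with fluorescent agarose beads about 90 μm across, aiming for a few hundred per plane. Every slice through a sphere has the same lateral centre, so any movement reveals a plane offset.

Fit each bead's centre and uncertainty σ, match nearest neighbours between planes, and keep beads seen in at least two physical sections. For each match, write r = (y_i − y_j) − (d_i − d_j). Solve for all offsets d together by minimising Σr²/(σ_i² + σ_j²), with the first fixed at zero. Repeat for x, and check that held-out beads stand upright. Then report arctan[(Δy − Δd_y)/Δz].

That drift estimate comes from one instrument, so measure yours. Your first brain's angle remains unverified.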